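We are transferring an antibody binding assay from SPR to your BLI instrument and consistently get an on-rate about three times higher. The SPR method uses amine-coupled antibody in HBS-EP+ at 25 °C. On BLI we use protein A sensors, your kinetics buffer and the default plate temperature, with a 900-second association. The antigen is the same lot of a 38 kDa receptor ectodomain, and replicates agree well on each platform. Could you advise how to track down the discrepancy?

The likeliest explanation is that the two methods are measuring under different conditions, particularly antibody attachment and temperature. I would first run BLI at 25 °C in HBS-EP+, using one antigen dilution series on both instruments that day. This removes temperature, buffer and dilution differences together. The usual BLI default is 30 °C, which can raise the on-rate, though rarely threefold alone. If your instrument cannot hold 25 °C, run both at 30 °C.

If a gap remains, check these in order:

- Amine coupling may hinder binding by modifying or obstructing the binding site. Capture the antibody on a protein A or anti-Fc SPR chip. If the on-rate rises to match BLI, attachment is the cause, though either format could be the biased one. Alternatively, amine-couple it to AR2G sensors and look for a decrease.
- Mass transport may be limiting the SPR rate. Compare 30 and 100 µL/min. If binding speeds up with flow, reduce antibody density to give an Rmax of about 20 to 50 RU.
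- The 900-second association may let drift or slow secondary binding distort the BLI fit. Refit the first 180 to 300 seconds, which you can do today with existing data. If the on-rate moves, shorten the step. Load to about 0.5 to 1 nm and subtract an antibody-loaded sensor in buffer to correct for loss of free antibody from protein A.
- Some antibodies leave protein A faster once antigen binds. The buffer reference misses this loss, so curves flatten early, which may inflate the on-rate. Hold equally loaded sensors in your highest antigen concentration, an unrelated protein and buffer for up to two hours. If the raw trace falls faster than the reference only with antigen, use AR2G coupling for the BLI method.

On both platforms, use a global 1:1 fit over at least five matching concentrations, and confirm that the molar concentrations were calculated with the same molecular weight. Compare off-rates too. A concentration error changes only the on-rate, whereas transport limitation tends to lower both rates. If your kinetics buffer contains BSA, it may also prevent antigen losses to plastic that occur in HBS-EP+, so try 0.1% BSA in both.

If the offset persists with matched conditions and capture, run several antibodies of differing affinity on both platforms, document the bias, and set BLI acceptance criteria against a reference antibody.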